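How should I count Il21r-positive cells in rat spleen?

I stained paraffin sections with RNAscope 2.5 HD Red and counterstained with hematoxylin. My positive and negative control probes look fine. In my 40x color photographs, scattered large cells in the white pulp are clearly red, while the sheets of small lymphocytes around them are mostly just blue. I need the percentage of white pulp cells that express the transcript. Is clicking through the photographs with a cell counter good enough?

Best answer: Reimage those fields through a TRITC/Cy3 fluorescence filter before calling any lymphocyte negative. The red precipitate fluoresces, so your existing slides will work. Crowded, dark nuclei can hide dots in brightfield while strong expressers stay obvious, pushing your percentage down.

Overlay the images, outline cells in brightfield, and count dots in fluorescence. Set the cutoff from your negative-probe section, imaged identically, and distrust anything diffuse or also green. Evidence for this masking is qualitative and comes from marrow, so score your cells both ways to see how many brightfield misses.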